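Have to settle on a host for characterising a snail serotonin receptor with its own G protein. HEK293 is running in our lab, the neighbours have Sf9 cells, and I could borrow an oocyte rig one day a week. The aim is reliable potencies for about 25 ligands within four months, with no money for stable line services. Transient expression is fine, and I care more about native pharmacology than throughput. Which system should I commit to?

Commit to HEK293. It's already running, and 25 ligands in triplicate experiments is realistic in four months. Oocytes one day a week would be too slow, and Sf9 cells aren't necessarily more native for a mollusc.

Cotransfect receptor and untagged snail Gα, starting at 1:1, and assay at 24 to 48 hours, using IP1 or calcium for Gq and cAMP for Gs or Gi. Use dialysed serum, since ordinary serum contains serotonin. Include vector-only and receptor-only controls, because human G proteins may carry the signal. If they do, borrow the matching knockout line. For Gq, pilot the chaperone RIC-8A and extra receptor, together and separately. Nematode Gαq can need both, though results vary between labs, so check whether yours does.

Once it responds, keep receptor DNA low, as overexpression inflates agonist potency, and run a serotonin curve on every plate. If there's no response by week four, even at 28 to 30 °C, switch to Sf9.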